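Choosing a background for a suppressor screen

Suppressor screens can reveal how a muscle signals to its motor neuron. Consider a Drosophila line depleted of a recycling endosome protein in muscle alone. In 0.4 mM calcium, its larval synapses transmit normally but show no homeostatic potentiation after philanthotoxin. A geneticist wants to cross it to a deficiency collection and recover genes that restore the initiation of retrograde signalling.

The screen presupposes that initiation is broken. However, this same phenotype can occur when potentiation is induced but needs more calcium to be expressed. Suppressors might then merely alter calcium sensitivity.

Before crossing, assay the line and its control, with and without toxin, by two-electrode voltage clamp at 1.5 mM calcium and constant magnesium. Include preparations exposed at 0.3 mM and measured immediately at 1.5 mM. If quantal content, the ratio of mean evoked to mean miniature current, compensates fully in both protocols, redesign the screen around expression. Persistent failure leaves an initiation defect possible but unproven.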